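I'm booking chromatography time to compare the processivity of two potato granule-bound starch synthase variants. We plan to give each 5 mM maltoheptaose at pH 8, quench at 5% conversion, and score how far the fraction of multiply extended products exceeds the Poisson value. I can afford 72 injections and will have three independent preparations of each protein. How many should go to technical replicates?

Before dividing them up, look at what your baseline assumes: that a chain which has just grown is no better a substrate than one which hasn't. Whenever products react faster than the starting material, they collect extra additions even though the enzyme releases them every time. Replication only makes that bias more precise.

Your acceptor has seven units (DP7), and the barley enzyme, for unknown reasons, is nearly three times as active on DP8, which is also where it starts to appear processive. At your conversion, that rate difference alone would give about 7% multiple additions against a Poisson value of 2.5%. Potato may differ, but if it has such a step, you could report a difference in processivity between variants that differ only in length preference.

DP7 alone can't support this comparison, so spend the injections on lengths and time points. First survey each variant by coupled ADP assay, with 10 mM of each available acceptor and 1 mM ADP-glucose. Choose maltotriose and an acceptor beyond any jump, probably DP8 to DP10. Two variants, three preparations, two acceptors and six times make 72. Start with 5 mM acceptor and 7.5 mM donor, placing several samples at low conversion and all before depletion. Replace the Poisson baseline with a distributive model using each variant's own subsaturating rates, and check whether multiple additions on the long acceptor extrapolate to a positive fraction at zero conversion.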